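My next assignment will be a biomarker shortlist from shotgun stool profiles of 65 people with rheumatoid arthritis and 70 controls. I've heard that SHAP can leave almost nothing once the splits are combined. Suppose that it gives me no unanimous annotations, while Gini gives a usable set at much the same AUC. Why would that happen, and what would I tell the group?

I'd tell them that the pattern is recognized but its cause is unresolved. In gut microbiome forests, demanding a place above the knee in every split leaves SHAP with fewer survivors than Gini, without a significant change in accuracy. An empty list therefore wouldn't mean that arthritis has no microbial signal. Nor would Gini's fuller one prove its annotations right.

Perhaps SHAP's knee admits fewer features, or perhaps its rankings move more between splits. Both are guesses.

Since the outcome varies from lab to lab, I should examine ours directly. I'll take both scores from the same first-round forests and count unanimous annotations at their respective knees, then at equal list lengths. I'll also see whether Gini is merely adding annotations with many distinct values.

I can choose without knowing the mechanism. Barring a contrary result there, I'll average Gini over 20 forests in each of ten 80/20 splits, prune at the knee for up to five rounds, and present the consensus from the round with the best median AUC.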